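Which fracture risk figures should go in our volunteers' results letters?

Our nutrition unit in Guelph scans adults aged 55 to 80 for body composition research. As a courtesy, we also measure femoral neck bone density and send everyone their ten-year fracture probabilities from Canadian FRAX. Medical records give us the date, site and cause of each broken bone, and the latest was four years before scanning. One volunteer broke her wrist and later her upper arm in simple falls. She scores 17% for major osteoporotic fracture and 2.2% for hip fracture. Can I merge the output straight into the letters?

Best answer: Scale the probabilities for the number and site of old fractures before you send them. Your volunteer's letter should give 17 × 1.3 = 22.1% for major osteoporotic fracture and 2.2 × 1.7 = 3.7% for hip fracture. Both now exceed the usual thresholds of 20% and 3%, which her doctor will want to know.

FRAX takes fracture history as a single yes or no, so her two breaks count the same as one. Even with bone density entered, the Canadian model runs low for people with several old fractures or a clinically diagnosed spinal one.

Start by counting each volunteer's distinct, clinically diagnosed low-trauma fractures. Leave out the skull, neck, hands, ankles and feet, and note any vertebral fracture. Run FRAX with femoral neck density, answering yes to prior fracture if anything qualified. Then use the first rule that fits.

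- With two or more fractures at any qualifying sites, multiply the major fracture probability by 1.3 and the hip probability by 1.7.
- With one clinical vertebral fracture, multiply only the major fracture probability by 1.3.
- With one fracture elsewhere, even at the hip, or with none, change nothing.

Someone with a vertebral fracture plus another gets the 1.3 just once. Choose the letter's risk category after multiplying, and keep the original figures on file.

Describe the results as estimates. The factors have not been independently validated and rest mostly on women referred for scans, who may differ from your volunteers. The hip factor is imprecise, and the excess after exactly two fractures may be smaller, so show her doctor both versions.

If you reuse the template, remember that fractures within two years of a scan need a separate recency adjustment. These factors are also unestablished for other countries' models, scores without bone density, and symptomless vertebral fractures seen only on imaging.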